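Someone immobilising an enzyme would expect the gentlest crosslinking to preserve the most activity. On zeolite particles, however, a brief, cold, dilute treatment leaves peptide-bound enzyme free to leach. A stronger treatment can retain more activity simply by keeping more enzyme on the particles.

Cell biologists omit magnesium from buffer to unblock certain receptors, but cultured intestinal glands may then detach, probably because their adhesion depends on it. Glands washed away yield no hormone. Both choices favour the material's function while overlooking what holds it in place.

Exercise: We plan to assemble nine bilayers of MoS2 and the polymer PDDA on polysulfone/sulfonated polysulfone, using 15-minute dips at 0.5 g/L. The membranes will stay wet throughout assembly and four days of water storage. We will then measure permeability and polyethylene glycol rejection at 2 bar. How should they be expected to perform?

Solution: Constant wetness is another protective choice that leaves attachment to chance. It preserves open channels, as mild crosslinking spares enzyme, but the coating can come away in storage, as the glands do in buffer. Expect high permeability, possibly with poor rejection. Exposed support could be mistaken for a fast but unselective coating.

Unlike the parallels, this case needs no change of reagent. Dry the membranes at 60 °C for 10 minutes after the last rinse and before immersion. This stops visible peeling, probably through closer contact. Go no further, because a dehydrated support loses its permeability. Even brief drying costs about two fifths with free PDDA, against about one fifth with PDDA-functionalized reduced graphene oxide, so use that nanosheet polycation if possible. Then inspect for floating film, and compare steady-state rejection before and after storage.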